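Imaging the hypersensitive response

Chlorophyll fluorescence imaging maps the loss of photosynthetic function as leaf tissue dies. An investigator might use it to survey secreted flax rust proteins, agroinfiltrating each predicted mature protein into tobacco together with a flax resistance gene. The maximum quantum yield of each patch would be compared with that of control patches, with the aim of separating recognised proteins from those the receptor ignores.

A camera can record only the response that a construct provokes. In tobacco, as in flax, an authentic rust effector can provoke little or no death once its predicted signal peptide is deleted, although the full-length protein is strongly necrotic. A normal quantum yield from the mature form therefore does not establish that the receptor ignores the protein. Full length is no universal substitute, since in flax an effector can require the deletion to give a response.

The unit of screening should accordingly be a pair of constructs, one complete and one mature, in a common 35S vector. Predictions well above the customary 15–30 residues warrant a series of cuts as well. For 36 residues, the series starts with deletions of 20, 26 and 32 and includes a second predictor's boundary. Every truncated gene receives an in-frame start codon and keeps its stop codon.

The investigator should image all forms five days after infiltration, with and without the resistance gene, and retain a protein whenever any form causes death that depends on that gene.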